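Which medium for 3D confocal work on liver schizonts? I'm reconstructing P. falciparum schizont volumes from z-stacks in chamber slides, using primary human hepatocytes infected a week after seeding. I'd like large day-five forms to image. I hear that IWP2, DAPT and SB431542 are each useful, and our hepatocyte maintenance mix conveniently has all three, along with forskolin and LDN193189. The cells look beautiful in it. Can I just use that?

Expect that mix to do no better than plain B27 medium, and probably worse. Helpful ingredients can stop helping when combined, and beautiful hepatocytes don't guarantee large parasites.

For size, try 0.5 µM IWP2 alone in serum-free Williams' E plus B27, renewed daily from the day after seeding and continued after infection. Run base, IWP2 and full-mix chambers with the same donor and sporozoites, and compare median volumes across three or more experiments. Evidence on mixtures is thin, so use one only if it beats both the base and its best lone ingredient.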